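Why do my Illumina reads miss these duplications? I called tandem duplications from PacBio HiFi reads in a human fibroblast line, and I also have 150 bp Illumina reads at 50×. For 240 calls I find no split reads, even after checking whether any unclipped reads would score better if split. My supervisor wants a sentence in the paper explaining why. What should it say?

Measure before blaming identical repeats. Expect roughly three quarters to have distinctive junctions that few correctly sequenced reads cross, though complex loci may differ.

Assemble an accurate long-read consensus of each duplicated allele. Calculate the fraction of breakpoint-crossing 150 bp windows that score better against the reference with the duplication added than without it. Then map your Illumina reads to the consensus and count error-free breakpoint crossings, using supported duplications as your baseline.

A fraction below 0.3 indicates an uninformative junction. At least 0.5, with under five reads, suggests poor sequencing. Report each class's share.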